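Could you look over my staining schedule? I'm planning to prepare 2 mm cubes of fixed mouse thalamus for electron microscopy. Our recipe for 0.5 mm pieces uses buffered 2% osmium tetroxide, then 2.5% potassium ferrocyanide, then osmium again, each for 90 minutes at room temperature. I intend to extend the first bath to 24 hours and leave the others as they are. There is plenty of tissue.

That schedule risks uneven staining, since 90 minutes of ferrocyanide can leave gradients in 2 mm blocks. At room temperature, 17–22 hours followed by more osmium can stain them evenly. Don't extend it indefinitely or automatically scale it by depth squared: ferrocyanide removes osmium from the surface inward, and very long exposure can disintegrate tissue.

Adopt a complete protocol validated for this size. If none fits, fully process spare cubes with 1.5, 6, 12, 18 and 24 hours of ferrocyanide, changing nothing else. Compare edge and core by electron microscopy, and keep a time that suits both.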